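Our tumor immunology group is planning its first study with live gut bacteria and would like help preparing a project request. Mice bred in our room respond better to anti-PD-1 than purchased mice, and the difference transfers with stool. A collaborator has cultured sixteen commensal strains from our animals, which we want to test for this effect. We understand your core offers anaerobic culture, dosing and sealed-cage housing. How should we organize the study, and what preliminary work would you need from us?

Start by testing all sixteen strains as one pool, and narrow down only if it works. Such effects often need several organisms, and sixteen separate tumor experiments would be expensive and could all be negative. I would write the request in three stages.

1. Run a colonization pilot. Use purchased mice from the same vendor and barrier room as your poor responders, prepared as in your successful stool transfers. A typical dose is 10^8 to 10^9 total CFU in 200 microliters, gavaged three times over a week. If you pretreat with antibiotics, allow about two days of washout. Measure each strain in feces after one and three weeks. Also pilot your own mice as recipients after an antibiotic, such as vancomycin at 0.25 g/L in drinking water for two weeks. Your strains may need partners that stool supplies and purchased mice lack, but that your treated mice may retain. This is useful only if the better response stays suppressed for a full tumor experiment after withdrawal and sequencing shows that part of the community survives.

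2. Test efficacy. Use your own treated mice if they pass that pilot, adding untreated mice from your room to define the full response. Otherwise use purchased mice. Compare vehicle, the pool and responder stool, each with anti-PD-1 or isotype control. Implant tumors about two weeks after colonization and keep your established antibody schedule. Ten mice per group is a reasonable starting estimate, to be refined from your data. Spread each group across at least three or four sealed cages, since cagemates share microbes, and measure tumors blind.

3. Follow the result. If the pool works, omit four strains at a time, then confirm the smallest active set. If only stool works, check engraftment and test a bulk anaerobic culture of that stool to see whether the collection is missing something. Germ-free recipients are useful later for showing sufficiency, or sooner if engraftment is poor, though failure in germ-free or purchased mice does not rule a strain out.

With the request, please send your tumor growth and stool transfer data, including variability, the transfer protocol and one primary endpoint. For each strain, we would need a pure frozen stock, its identity, growth conditions and any antibiotic susceptibilities. Genome sequences are ideal because they allow strain-specific qPCR. Include recent pathogen testing of your tumor line, and start animal, biosafety and material transfer approvals now, as they often take longest.

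Meanwhile, bank plenty of responder stool in anaerobic glycerol at −80 °C in single-use aliquots. Colony microbiota drift, and this will be your positive control throughout.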